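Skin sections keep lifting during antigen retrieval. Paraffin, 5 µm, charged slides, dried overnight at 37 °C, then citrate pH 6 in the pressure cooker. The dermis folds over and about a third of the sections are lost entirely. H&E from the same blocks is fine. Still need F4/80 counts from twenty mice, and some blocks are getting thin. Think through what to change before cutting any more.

My best bet is that the pressure cooker is too harsh, since dermal collagen shrinks with heat and pulls off the glass. The good H&E makes bad processing less likely. I'll move to citrate pH 6 in a water bath at 90 °C for 30 minutes, cool for 30 in the buffer, and wash gently.

The other weak point is that 37 °C dries the sections without really sticking them down. I'll drain slides upright, dry overnight, then bake at 60 °C for an hour or two, including any already cut. The flotation bath should be plain distilled water, because gelatin interferes with the charge.

Before touching the thin blocks, I'll use a spare to compare baked slides three ways: pressure cooker, water bath, and proteinase K at 20 µg/ml for 5 to 10 minutes at room temperature. The enzyme often works for clones CI:A3-1 and BM8 and avoids heat entirely. Four slides each, plus spleen as a positive control, should show which keeps both dermis and signal.

If everything still lifts, I'll try fresh high adhesion slides and overnight citrate at 60 °C. Once something works, I'll cut all twenty blocks in one sitting, with minimal refacing and two spares each. Every mouse needs the same retrieval, including those already stained, or the counts won't be comparable.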